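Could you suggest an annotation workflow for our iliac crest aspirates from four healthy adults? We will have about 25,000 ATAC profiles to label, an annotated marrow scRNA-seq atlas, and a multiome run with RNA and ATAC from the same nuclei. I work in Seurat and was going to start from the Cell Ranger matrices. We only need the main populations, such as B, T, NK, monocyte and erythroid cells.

Use the multiome run as a bridge, but go back to the fragment files and build gene activity scores. Cell Ranger's ATAC features are peaks, and in healthy human marrow, bridging with peaks puts noticeably more cells in the wrong broad population.

1. For both the multiome nuclei and the cells to be labelled, count fragments over each gene body plus 2 kb upstream. That window is a convention and may not be optimal.
2. Use identical gene definitions and normalization for the two matrices.
3. Compute the bridge's ATAC reduction from its gene activity matrix.
4. Project your 25,000 query cells into that reduction.
5. Transfer the atlas labels with Seurat bridge integration.

The input matters more than the software here. Partial least squares regression also benefits from gene activity and then misclassifies about as often as Seurat. Pooling sparse peaks probably reduces noise, although peaks might simply need more tuning or a bigger bridge.

Save the peak matrix for later enhancer or motif work, and annotate from gene activity.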